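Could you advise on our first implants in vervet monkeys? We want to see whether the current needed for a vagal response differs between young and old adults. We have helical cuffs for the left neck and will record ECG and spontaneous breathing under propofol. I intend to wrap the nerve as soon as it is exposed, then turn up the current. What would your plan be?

Find the sympathetic trunk before wrapping anything. In rhesus, it accompanies the left vagus and sometimes merges with it, so a cuff can capture both, which limited evidence links to a faster heartbeat. Separate it, opening a shared sheath only for merged nerves, and leave it outside the coils. Rhesus under propofol slow their breathing during 30-second trains from about 1 mA, with little cardiac change. Neither finding is established for vervets, so check each animal's anatomy and threshold. Inspect, reseat and retest whenever heart rate rises, and compare ages using the breathing thresholds.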